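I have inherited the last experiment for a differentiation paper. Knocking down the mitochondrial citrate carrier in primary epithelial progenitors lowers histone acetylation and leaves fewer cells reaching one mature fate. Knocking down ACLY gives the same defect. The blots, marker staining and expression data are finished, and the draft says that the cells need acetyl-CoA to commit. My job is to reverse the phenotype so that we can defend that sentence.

Most people would overexpress ACSS2, add acetate and check that acetyl-CoA went up. But a larger total does not mean that lineage genes get what they need. In airway basal cells lacking normal citrate export, that bypass can push ciliated differentiation even lower. Acetate does restore histone acetylation in some other ACLY-deficient cells, so I have to test substitution for our cells and our outcome.

My main experiment should return what we removed, which is cytosolic citrate. First I will check for SLC13A5, because citrate in the medium needs a way in. If it is scarce, I will express it, grow the carrier knockdown with and without citrate, and make sure intracellular citrate climbs. I would be content with a partial rescue that the transporter alone does not give.

Next I will put back a knockdown-resistant carrier, with transport-dead R282H beside it at a similar protein level. If only the wild type works, I can attribute the effect to transport.

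ACSS2 becomes a side question about source. I need the medium's acetate concentration first, since a couple of millimolar could already saturate the pathway. Then I will run enzyme alone, acetate alone, both and neither, in control and knockdown cells, prepared for movement in either direction.

What will count as success? I want accessibility and H3K27 acetylation restored at the lineage regulator early, followed by its mRNA and mature cells. For airway cultures, that means FOXJ1 chromatin around day 2 after airlift, then FOXJ1 mRNA and ciliated area near week three. I will also score another lineage, such as goblet cells, in case differentiation has stalled altogether.

Should citrate work and acetate fail, those results and the ACLY phenotype would let us write that commitment depends on the citrate route. Distinct pools would still be my inference, and I would have to acknowledge possible harm from ACSS2 overexpression.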